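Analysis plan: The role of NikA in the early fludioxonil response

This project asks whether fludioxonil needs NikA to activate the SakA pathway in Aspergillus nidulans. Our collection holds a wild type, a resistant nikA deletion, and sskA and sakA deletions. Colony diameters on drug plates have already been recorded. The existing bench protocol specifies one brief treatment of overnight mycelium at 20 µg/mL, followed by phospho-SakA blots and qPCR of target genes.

Dose selection takes priority. A large excess of drug can reach the pathway without its sensor, even in a resistant strain, so 20 µg/mL alone could understate NikA's role.

1. We will estimate the concentration that reduces wild-type radial growth by 90% (IC90) and express every treatment as concentration/IC90.
2. Wild type and the nikA deletion will receive vehicle and 1, 10 and 100 times IC90, with medium, age and exposure fixed. These multiples are starting points, because evidence on where bypass begins is limited.
3. Both readouts will be compared with the strain's own vehicle control and with untreated wild type.
4. The primary comparison will use the lowest doses that clearly activate wild type. A mutant response confined to the top dose will be reported as high-dose bypass, alongside the range where NikA is required.
5. Osmotic shock will test whether an unresponsive mutant retains a functional pathway.
6. Downstream deletions will receive the top dose. Loss of induction without SskA would suggest entry at or above SskA.

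Growth will be analyzed separately and will not be used to infer signaling.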